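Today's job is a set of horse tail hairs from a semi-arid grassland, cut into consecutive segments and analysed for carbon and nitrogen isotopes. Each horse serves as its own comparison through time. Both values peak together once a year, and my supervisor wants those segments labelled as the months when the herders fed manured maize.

First I must subtract D × (f_peak − f_trough) from each δ15N rise, where f is the C4 share of dietary nitrogen, estimated from δ13C and forage nitrogen content. D is wild C4 minus wild C3 δ15N. It can be naturally positive, so seasonal grazing alone could produce paired peaks. I'll start at 2.3‰, suited to semi-arid northern China, and try 1–5‰ for different species, plus zero and below. Reports conflict, so I'll check plants growing together on unmanured local pasture. Only a remainder clearly above its uncertainty makes manure a candidate.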